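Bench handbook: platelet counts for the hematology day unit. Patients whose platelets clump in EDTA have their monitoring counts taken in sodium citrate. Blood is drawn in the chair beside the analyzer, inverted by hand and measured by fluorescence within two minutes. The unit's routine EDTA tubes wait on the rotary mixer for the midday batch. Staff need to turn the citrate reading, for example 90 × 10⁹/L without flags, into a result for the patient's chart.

These citrate tubes reach the analyzer within two minutes, so the ordinary dilution correction is all they need. Storage losses arise when citrate blood waits, especially on a mixer, where clumping removes about a tenth of the count in a quarter of an hour and around 30% in three hours. Here, only the routine EDTA tubes wait on the mixer, and their counts are hardly affected by it.

1. Check the label and fill line, and reject a clotted specimen. The calculation assumes nine parts of blood to one part of citrate solution, and a clot consumes platelets.

2. Run the sample straight away and record the draw and analysis times. This shows anyone reading the chart that the count was fresh.

3. Review the flags and examine a film according to the usual procedure for low counts. Some people whose platelets clump in EDTA also show clumping in citrate. If aggregates are present, withhold the number and arrange another collection, for example in magnesium sulfate.

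4. Multiply the reading by 1.1, unless the laboratory system has already done so. This compensates for the volume of anticoagulant. In the example, 90 × 1.1 gives 99 × 10⁹/L.

5. Make no addition for handling loss. Such an estimate is meant to work back to what a tube would have read when fresh, and that value has just been measured. Adding one would exaggerate the count and could conceal a need for treatment.

6. Release 99 × 10⁹/L as low, with the comment "Citrate sample, analyzed immediately and corrected for dilution." Naming the tube helps clinicians compare results, since even fresh citrate can read somewhat below EDTA.

7. Compare the result with the patient's earlier counts collected in the same way, and apply the normal notification limits. The handling gives no reason to delay the report or repeat the draw.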